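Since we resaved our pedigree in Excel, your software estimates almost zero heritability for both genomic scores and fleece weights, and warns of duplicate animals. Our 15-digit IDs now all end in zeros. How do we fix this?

Go back to the pedigree from before the resave, or export it again from your database. Excel most likely displayed the IDs in scientific notation and saved those rounded values to CSV. Different animals now share IDs and no longer match their records, which destroys the relationships that both heritabilities depend on. Reformatting the damaged file won't restore the digits.

If you have no original, look in version history or for an .xlsx copy, which may be intact because Excel holds 15 digits internally. Failing that, rebuild from registry or lambing records. Don't delete the duplicates, since they are different animals.

To edit safely, import through Data, From Text/CSV, turn off type detection, and set the animal, sire and dam columns to Text. Double-clicking a CSV and saving it can repeat the damage. Check your fleece and score files too if they went through Excel.

Before rerunning, view the file in a text editor, and confirm that each animal appears once and every recorded animal is in the pedigree. Regenerate any renumbered files or saved relationship matrices. The warning should then disappear and the heritabilities recover. Adding a letter to the front of every ID in all files, leaving unknown-parent codes alone, prevents a repeat.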